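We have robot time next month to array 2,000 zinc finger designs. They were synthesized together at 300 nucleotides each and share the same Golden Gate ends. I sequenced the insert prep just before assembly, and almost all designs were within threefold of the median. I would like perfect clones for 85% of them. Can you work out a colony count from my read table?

Your reads were taken before assembly, so they miss any skew from cloning. They could overstate recovery by tens of percentage points, though the size is poorly established.

Sequence plasmids scraped from many more colonies than you will pick, keeping companion plates. That gives each design's frequency, p. Individually sequenced clones give the clean-read fraction u and perfect fraction q. Find the pick count N where 1 − (1 − u·p·q)^N, averaged over all 2,000 including absent designs, reaches 0.85. If it stalls below that, reclone or resynthesize, since heavier picking barely recovers depleted designs.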